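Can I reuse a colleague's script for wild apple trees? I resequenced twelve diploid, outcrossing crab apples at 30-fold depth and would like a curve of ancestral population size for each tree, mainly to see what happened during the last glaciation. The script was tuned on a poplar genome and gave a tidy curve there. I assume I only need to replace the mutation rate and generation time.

Those two numbers merely stretch the axes. Assuming the script calls PSMC, look at `-p`, which can change the shape. A setting that tidied the poplar may give an apple a fictitious recent boom. Breaking up the first interval can either abolish or generate such a peak, and the direction can vary from tree to tree.

Try all twelve with `"4+25*2+4+6"` (first interval intact), `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, leaving other options alone. Without the intact version, you cannot see whether breaking it up caused the trouble.

Then let each tree have its own winner, namely the curve in which a single recent step sticks out least above its higher neighbor. Leave wide humps out of that judgment. If all three spike at the same time, draw no conclusion about that period. Make sure the ancient portions coincide, bootstrap the winners, and list your settings alongside the alternatives.

The evidence comes from one mammal, so check your apples with SMC++ too. Anything younger than about a thousand generations is unreliable, which matters for long-lived trees.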